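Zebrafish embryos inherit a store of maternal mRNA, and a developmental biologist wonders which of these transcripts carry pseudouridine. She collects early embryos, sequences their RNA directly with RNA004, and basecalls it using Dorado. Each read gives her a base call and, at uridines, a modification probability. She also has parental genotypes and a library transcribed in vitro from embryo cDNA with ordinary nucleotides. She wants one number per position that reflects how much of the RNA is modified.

Begin with how a read arises. Pseudouridine alters the pore current. RNA002 basecalling often turned that disturbance into a C, whereas RNA004 basecalling usually returns U and reports the modification separately. Mismatch may therefore be only a few percent at full occupancy, and requiring it would remove true sites. Cs also arise from alleles and mismapping, so they cannot be counted as modified.

It follows that we should exclude genomic variants and use only reference-matching reads. Let m be those classified as modified and u those classified as canonical. Require n = m + u to be at least 20.

If true occupancy is p, sensitivity is s and the false-positive rate is f, the expected value of m/n is approximately ps + (1 − p)f. Subtracting f leaves p(s − f), which is zero without modification and near p when detection is good and background is low. Hence:

**adjusted occupancy = m/n − f**

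Because the pore model spans nine bases, estimate f for the reference 9-mer centred on the site, using the unmodified library with the same model and thresholds. Retain and rank values of at least 0.20.

Chance alone passes a site with probability P(X ≥ k), where X is binomial with parameters n and f, and k is n(0.20 + f) rounded up. Multiply by the number of positions screened to estimate chance passes.

That calculation omits systematic errors, which replicates can share. Flag thin coverage, low-complexity sequence and other putative modifications within five bases, and separately test sites with many mismatches but little Dorado signal. High confidence requires independent support, such as chemical mapping of matching embryos, although absence from a map does not disprove a site.

Accuracy at partial occupancy is unestablished, and findings differ among labs. Check important contexts with matched modified and unmodified oligonucleotides, recalibrate after model changes, and never apply this score to RNA002.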